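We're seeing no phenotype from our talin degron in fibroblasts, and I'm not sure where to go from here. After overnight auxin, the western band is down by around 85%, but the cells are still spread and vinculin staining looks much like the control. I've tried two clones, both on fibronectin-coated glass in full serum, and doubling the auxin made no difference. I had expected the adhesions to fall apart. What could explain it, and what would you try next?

My best bet is that the remaining talin is enough. Fibroblasts usually express talin-2, which can support spreading without talin-1, and 15% of the tagged protein may be plenty on fibronectin-coated glass.

1. If you tagged only talin-1, check talin-2 with an isoform-specific antibody, then knock it down for 48 to 72 hours before adding auxin. Knock it out if depletion is poor.
2. Residual talin may be concentrated in adhesions, or come from an untagged allele or cleaved tag. Blot for both talin and the tag, and check the genotype. More auxin hasn't helped, so if individual cells escape degradation, sort for uniform TIR1 expression. Adding talin-1 siRNA should lower the remainder further.
3. Established adhesions may tolerate depletion better than new ones. Replate treated cells on fibronectin in serum-free medium with auxin, and measure area and paxillin-positive adhesions at 15, 30 and 60 minutes. Try both 1 and 10 µg/ml coating, since sparse ligand can expose a partial defect.

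The quickest test is to stain treated cells for talin-1 and talin-2 alongside vinculin. Whichever isoform remains in the adhesions tells you what to remove. I'd run the replating assay that same day.

If that still gives nothing, move to degron-tagged talin-1 in talin-1/2 double-null fibroblasts, where losing talin should clearly prevent spreading.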